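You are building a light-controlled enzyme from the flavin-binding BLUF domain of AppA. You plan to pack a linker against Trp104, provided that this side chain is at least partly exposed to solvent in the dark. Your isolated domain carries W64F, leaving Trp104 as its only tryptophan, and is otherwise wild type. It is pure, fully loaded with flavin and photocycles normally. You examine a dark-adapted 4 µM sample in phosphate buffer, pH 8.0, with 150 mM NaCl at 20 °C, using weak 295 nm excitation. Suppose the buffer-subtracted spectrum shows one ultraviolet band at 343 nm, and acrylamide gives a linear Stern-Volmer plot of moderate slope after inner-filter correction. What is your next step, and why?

A band at 343 nm with moderate acrylamide quenching is what a partly exposed tryptophan would give. But the detector records ultraviolet photons from any source, and having only one tryptophan does not guarantee that it supplies them. Trp104 lies in a small domain with a flavin that can accept its excitation energy. If it is tucked beside that flavin, it could be very dim, leaving a normally minor emitter to dominate.

What else could shine here? Water's Raman band would fall near 328 nm and should disappear with buffer subtraction. Flavin emits in the green. Contaminating protein and flavin-free domain are poor candidates in a pure, fully loaded sample, and normal photocycling argues against substantial unfolding. You have also corrected for light absorbed by acrylamide.

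That leaves the tyrosines, which your construct retains, including Tyr21 in the hydrogen-bond network beside the flavin. Ordinary tyrosine absorbs little at 295 nm and emits near 305 nm, so it is tempting to dismiss them. Tyrosinate, however, absorbs at 295 nm and emits near 340 to 345 nm. Only about one percent of free tyrosine is ionized at pH 8, but a protein can lower its pKa, or provide a neighbour that takes the proton after excitation.

Such emission could also be quenched by acrylamide and give a straight Stern-Volmer plot. Your observations therefore fit both an exposed Trp104 and a buried, quenched Trp104 with tyrosinate supplying the band. Those readings lead to opposite decisions about the linker, and more quenching measurements on this sample would not identify the emitter.

Your next step should be to make the tryptophan-free W64F/W104F domain and record its spectrum under identical conditions, at matched concentration. Confirm from its visible absorption that it holds flavin normally, so that the comparison is fair. If the band largely disappears, assign it to Trp104 and build the linker; if it persists, this spectrum cannot justify the design. Tyrosinate is only a reasoned risk at present, but I am confident that it is plausible enough to warrant one control protein.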